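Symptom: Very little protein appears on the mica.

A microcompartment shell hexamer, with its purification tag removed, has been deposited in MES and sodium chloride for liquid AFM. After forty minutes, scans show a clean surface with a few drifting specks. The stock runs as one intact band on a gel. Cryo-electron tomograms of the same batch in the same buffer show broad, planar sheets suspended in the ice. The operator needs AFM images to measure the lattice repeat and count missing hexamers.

The likely cause is weak attraction between the protein and negatively charged mica. Add magnesium and, if necessary, more protein.

That remedy can mislead when a sheet might be curved and its shape is being measured. Direct adhesion can flatten it, so such work is better done with a short cationic tag left on as a flexible tether. Here the sheets are already planar when suspended, so there is no bend for the mica to conceal. Firm contact will also help resolve the individual hexamers.

1. Cleave fresh mica and scan it in buffer to confirm that the surface and liquid are clean.

2. Add 5 mM magnesium chloride to both the deposition and imaging buffers as a starting concentration.

3. Deposit the original amount of protein. If coverage remains poor, increase it in small steps. Several times more may be needed, but leave some bare mica as a height reference.

4. Incubate for tens of minutes and rescan until suitable sheets appear. Rinse gently with the magnesium buffer if loose material disturbs the tip, and keep the surface wet.

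5. Image at the lowest force that gives stable tracking. Leave out glutaraldehyde, since it can break up the sheets.

6. Compare the step at a sheet edge with the hexamer's structural thickness. A close match indicates a single layer.

7. With the scanner calibrated, obtain the repeat from a Fourier transform of a well-ordered region. Compare upward and downward scans to detect drift.

8. Count vacancies in individual frames and divide by the number of lattice sites inspected. Do not average frames recorded minutes apart, because hexamers can leave and rejoin.

If holes multiply only in the area being scanned, reduce the force and count in a fresh field. There is no need to prepare a new construct.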